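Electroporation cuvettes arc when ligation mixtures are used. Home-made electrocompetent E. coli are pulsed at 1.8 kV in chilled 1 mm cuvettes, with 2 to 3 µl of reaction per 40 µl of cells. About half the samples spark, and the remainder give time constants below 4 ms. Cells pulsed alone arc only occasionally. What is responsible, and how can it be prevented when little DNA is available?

Salt from the ligation buffer is the main cause. Occasional arcing with cells alone suggests that residual salt in the cells, or bubbles, also contributes.

With little DNA, desalt the whole ligation and concentrate it. Heat-inactivate the ligase at 65 °C for 10 minutes, purify on a low-elution spin column, elute in 6 to 10 µl of water and use 2 µl per pulse. Skip the heating for quick ligation mixes containing PEG. Alternatively, ethanol precipitate with glycogen, wash twice with 70% ethanol and dissolve in 5 µl of water. Without cleanup, use only 0.5 to 1 µl per pulse and pool several transformations.

Check the cells by pulsing an aliquot alone, which should give about 5 ms at 25 µF and 200 Ω. If it is below about 4.5 ms, give the next batch two extra washes in ice-cold 10% glycerol, removing all the supernatant each time.

Use fresh cuvettes, tap out bubbles and dry the outside before pulsing. If sparking persists, try 1.5 to 1.6 kV or a 2 mm cuvette at 2.5 kV. Add 1 ml of SOC immediately, recover for an hour, then spin down and plate everything.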